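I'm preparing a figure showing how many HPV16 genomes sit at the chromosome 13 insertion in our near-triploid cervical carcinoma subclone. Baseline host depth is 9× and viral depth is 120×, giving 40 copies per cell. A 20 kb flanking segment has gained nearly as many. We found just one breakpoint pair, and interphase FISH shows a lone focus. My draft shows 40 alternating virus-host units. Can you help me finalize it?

People usually give the mapped junctions every copy, but that overlooks any head-to-tail viral array, which offers sequencing only two host junctions. Neither a lone focus nor matching amplification excludes one.

First, cut once within HPV and run a virus-probed Southern. With f as the junction bands' fraction of the signal, your alternating array holds about 40 × f copies. Next, label virus and flank differently on combed DNA, score every virus-bearing fiber, and compare the highest alternating counts with that estimate. Until then, label 40 as the cellular total and leave additional arrays open.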